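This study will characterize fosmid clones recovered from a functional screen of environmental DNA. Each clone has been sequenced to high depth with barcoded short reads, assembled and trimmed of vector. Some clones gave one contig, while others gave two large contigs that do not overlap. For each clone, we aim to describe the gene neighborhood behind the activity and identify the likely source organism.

Contigs from the same clone will not be assumed to be linked. One circle can carry two unrelated inserts separated by two complete vector copies, which short-read assembly collapses and trimming removes. A normal combined length does not exclude this, provided inserts plus backbones total roughly 38 to 52 kb. We will assemble each two-contig clone from long reads with vector retained, require reads crossing every backbone into unique sequence on both sides, and confirm by restriction digest. Until then, taxonomy will be assigned per contig and linkage reported as unknown.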